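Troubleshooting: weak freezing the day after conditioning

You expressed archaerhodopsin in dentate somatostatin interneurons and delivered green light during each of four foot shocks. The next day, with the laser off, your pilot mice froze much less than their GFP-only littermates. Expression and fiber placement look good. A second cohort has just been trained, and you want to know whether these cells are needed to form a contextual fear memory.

The memory may exist but depend on silencing for its retrieval. Silencing these interneurons disinhibits some principal cells, probably favoring their recruitment into the memory. Natural cues may then fail to reactivate them, so a laser-off test can overstate the loss. Silence the same cells again before suggesting failed formation.

1. About 24 hours after training, test tethered mice without shocks in both the training chamber and a distinctly novel one. Counterbalance chamber order.
2. In each, record two minutes with light off, three on, and two off. Use the training fibers, wavelength, and power to reach the same cells.
3. Measure natural recall in the training chamber with the laser off, either afterward or in counterbalanced order.
4. For each mouse and chamber, subtract percent freezing in the first off period from percent freezing under light. Compare with identically shocked and illuminated GFP controls.
5. Plot 30-second bins, looking for a rise within about a minute and a fall after the light ends.
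6. Add opsin mice shocked without light, which should show no rise. In future cohorts, also record three minutes off and three on before conditioning. Freezing evoked without pairing suggests a direct behavioral effect.

A reversible, pairing-dependent rise in either chamber means that a fear memory formed, although it need not include the context. A rise confined to the training chamber suggests that retrieval needs both silencing and context. Read that chamber cautiously, since natural recall can mask a rise and silencing can disrupt recall. Poor recall everywhere, with verified silencing and controls that learned, supports impaired formation or consolidation without proving it.

Results across labs are mixed. Somatostatin silencing can evoke freezing in a novel context, while other manipulations may restore it only where training occurred, so check both in your preparation.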